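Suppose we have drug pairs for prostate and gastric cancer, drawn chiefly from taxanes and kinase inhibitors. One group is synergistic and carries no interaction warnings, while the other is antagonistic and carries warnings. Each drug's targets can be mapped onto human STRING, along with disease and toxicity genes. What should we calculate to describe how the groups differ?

Each drug contributes targets, so a pair becomes a pooled set of nodes. A useful score should relate that set differently to disease and toxicity. Shortest-path separation fails this requirement: in most cancers it puts synergistic unflagged pairs nearer both.

Instead, let signal spread along all routes. Keep edges scoring above 400, and normalize the adjacency matrix by column to obtain W. Let p₀ divide one unit of probability equally among the targets. A walker that restarts half the time settles at

p = 0.5Wp + 0.5p₀.

Targets score highly by construction, so remove them. Sort the remaining probabilities and discard the tail from the elbow onward, the elbow being the point farthest from the line connecting the endpoints.

To ask which genes concentrate at the top, run positive-tailed, preranked enrichment on separate disease and toxicity sets of 5–500 genes. Disease scores are now mostly higher for synergistic unflagged pairs, and general toxicity and liver injury scores for antagonistic flagged pairs. Cardiotoxicity and neurotoxicity stay higher in the former.

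We therefore compare normalized enrichment scores, set by set within each cancer, testing both directions.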